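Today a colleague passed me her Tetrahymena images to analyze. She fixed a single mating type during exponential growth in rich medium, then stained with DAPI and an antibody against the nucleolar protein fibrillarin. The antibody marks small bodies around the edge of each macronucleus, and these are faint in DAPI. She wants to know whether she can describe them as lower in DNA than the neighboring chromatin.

Faint bodies in this organism make me pause. During conjugation, developing macronuclei form Pdd1p heterochromatin bodies that stain poorly with DAPI even though they probably concentrate DNA. For those, I would want an anti-DNA antibody backed by in situ hybridization.

But her culture contained one mating type and was growing vegetatively. There are no developing macronuclei, so those bodies cannot be present. Her marker identifies the structures as nucleoli, which consist largely of RNA and protein and really are comparatively DNA-poor. The straightforward reading holds, and the images she has will do.

I'll outline the nucleoli from fibrillarin in single sections and place reference regions in adjacent chromatin. Because they lie near the nuclear edge, I must keep cytoplasm out of my outlines. Then I'll subtract background from both DAPI means, divide the nucleolar value by the chromatin value, and summarize by cell.

She can describe them as relatively low in DNA. I'll steer her away from saying they have none, since nucleoli contain the ribosomal RNA genes.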